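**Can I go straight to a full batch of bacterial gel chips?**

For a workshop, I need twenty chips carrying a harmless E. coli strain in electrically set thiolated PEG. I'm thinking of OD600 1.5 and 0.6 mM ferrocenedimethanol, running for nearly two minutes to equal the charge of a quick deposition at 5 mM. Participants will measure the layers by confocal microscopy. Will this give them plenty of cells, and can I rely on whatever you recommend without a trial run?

**Accepted answer**

It will give them very few. At 0.6 mM, two minutes of current produces hardly any E. coli-laden layer, even at your modest cell density.

You need no trial to reject that plan, or to choose 5 mM, where trapping is strong, over 2 mM, where it is weak. Use 50 mg/mL 4-arm thiolated PEG in pH 7.4 phosphate buffer on indium tin oxide at +0.8 V. With 5 mM, a minute gives roughly 60 µm. You can also rely on settling to matter with a bottom electrode, so start every chip equally soon after loading. Look at the first rinsed chip as you go, since charge alone cannot confirm a good gel.

Any saving on mediator does need a trial, because the minimum is not established. Deposit your cells at the lower concentration and at 5 mM to equal charge, rinse, and compare thickness and cell signal. Accept a match, and answer a big deficit with more mediator instead of time.

With no room for that trial, make all twenty at 5 mM.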